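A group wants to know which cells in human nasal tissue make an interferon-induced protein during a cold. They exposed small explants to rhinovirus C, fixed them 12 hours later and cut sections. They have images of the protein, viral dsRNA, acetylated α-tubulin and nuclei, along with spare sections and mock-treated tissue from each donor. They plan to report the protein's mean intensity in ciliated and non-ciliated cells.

A visible tuft requires both ciliated identity and intact apical tubulin. By 12 hours, rhinovirus C can disperse that tubulin while nuclear FOXJ1 persists. Sorting by tufts therefore credits protein made by damaged ciliated cells to the non-ciliated group. It follows that identity should come from FOXJ1. Stain the spare sections for it, average the protein within FOXJ1-defined groups, and record cilia separately.

The evidence comes from cultures, and results differ between labs, so check your explants. Tuftless FOXJ1-positive cells should be commoner among infected cells than among uninfected neighbors or in mock tissue.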